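Dear colleague,

When does repeating a purification fail to improve it? Astrocytes pulled from juvenile mouse brain with ACSA-2 antibody beads arrive mixed with myelin-lineage cells, probably because some of those display the same antigen. A second pass over the magnet is unlikely to help if both kinds hold beads.

Nor would cleaner staining rescue the liver T cells that are discarded as monocytes for bearing CD14. They really do carry that protein, although it is supposed to identify the cells being removed. Better technique cannot make a shared marker exclusive, which brings me to your experiment.

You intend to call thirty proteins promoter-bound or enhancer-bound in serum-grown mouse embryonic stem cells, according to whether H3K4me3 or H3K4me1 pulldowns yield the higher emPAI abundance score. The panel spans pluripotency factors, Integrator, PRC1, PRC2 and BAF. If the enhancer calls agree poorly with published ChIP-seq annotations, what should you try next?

Look at which proteins disagree before changing washes or antibodies. H3K4me1 is your shared marker, recovering Polycomb proteins from around repressed promoters as well as enhancer binders. Your enhancer list will run long, and you might abandon a useful method because of one family.

The published annotations say where peaks lie, whereas your pulldowns sum the marks over everything a protein binds. Polycomb's broad domains are about equally low in both, so expect near ties. In these cells Suz12, Ezh2, Jarid2 and Mtf2 drift to the enhancer side, while PRC1 can land on the other.

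Flag both complexes by identity, including subunits whose calls look right. Report accuracy for each class with and without them, and use the H3K4me3/H3K4me1 ratios of the wrong calls to decide how close a result must be to count as ambiguous.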